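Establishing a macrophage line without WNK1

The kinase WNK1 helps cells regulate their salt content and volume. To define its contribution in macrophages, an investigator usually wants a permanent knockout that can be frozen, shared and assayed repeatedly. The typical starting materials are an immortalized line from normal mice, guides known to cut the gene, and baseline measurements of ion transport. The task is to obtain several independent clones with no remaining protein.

Begin by choosing a parent that lacks NLRP3, ASC or caspase-1. Obtain such a line, or disrupt one of these genes and verify that LPS followed by nigericin no longer releases IL-1β.

Editing the normal line directly is likely to return only wild-type and heterozygous clones. Cells without WNK1 lose chloride and potassium more readily, which favors NLRP3 activation and probably eliminates them by pyroptosis. Cloning sooner or saving small colonies leaves that pressure in place. Heterozygotes cannot stand in for nulls, since one allele still restrains NLRP3.

In the deficient parent, target exon 1 and examine 30–40 clones by sequencing and immunoblotting. Around a fifth should be null. Evidence for this yield is limited, and the death is inferred, so revise your expectations after the first screen. Draw controls from the same parent.

When the inflammasome is itself under investigation, expand immortalized cells carrying homozygous floxed Wnk1 and CreERT2. Induce deletion with 4-hydroxytamoxifen for 48 hours, then assay promptly without cloning.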